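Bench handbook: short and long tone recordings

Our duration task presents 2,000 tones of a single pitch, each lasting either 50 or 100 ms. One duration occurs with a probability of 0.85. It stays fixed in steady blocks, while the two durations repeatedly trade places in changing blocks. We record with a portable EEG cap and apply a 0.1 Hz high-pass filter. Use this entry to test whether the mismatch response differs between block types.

These data arise from random draws that form runs of identical tones, and many runs end before reaching five. Requiring the usual five predecessors therefore leaves only about 65 trials per cell before rejection. That shows the mismatch clearly but can miss the block difference, which is smaller and about twice as noisy.

1. **Label a duration change as deviant after at least two identical tones, in every block.** This is the decisive step, because it nearly doubles the trials and removes almost 30% of the measurement error.
2. **Use each run's third tone as the standard.** Both trial types then share a minimum history and have comparable counts.
3. **Count all four cells in the stimulus files and after cleaning.** Expect about N(pᵏq + qᵏp) deviants from N independent tones with probabilities p and q and minimum run k. The interaction's standard error is σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), where σ is single-trial noise and each n is a cell count, so the sparsest cell costs most.
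4. **Settle filtering and labelling together.** Our filter leaves drift that raises σ. A stronger one may reduce noise but can distort components and move effects.
5. **Register two tones as primary and five as a sensitivity analysis.** Include central electrodes and latencies around and just before 200 ms. Deciding beforehand stops the results from steering the choice.
6. **Compare effect sizes and confidence intervals under both rules.** Similar estimates with more uncertainty under five point to low power. A strong overall mismatch cannot vouch for a null interaction.
7. **Repeat with preceding run lengths matched across block types.** Local repetition could otherwise pass for a context effect.

The arithmetic carries over to duration, but direct evidence comes only from one pitch paradigm in young men and does not prove two optimal. Step 6 is our check on it.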